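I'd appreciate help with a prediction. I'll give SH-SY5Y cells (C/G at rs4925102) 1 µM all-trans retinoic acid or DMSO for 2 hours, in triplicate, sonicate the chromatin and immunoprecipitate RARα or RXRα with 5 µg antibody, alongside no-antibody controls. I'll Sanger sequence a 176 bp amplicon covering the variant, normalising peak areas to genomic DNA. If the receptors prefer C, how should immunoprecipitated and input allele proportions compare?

I start with what the trace measures: fluorescence from terminated copies of whichever templates were recovered. C and G peaks needn't be equal even for equal templates, and the cells could carry unequal allele copy numbers. Both effects also apply to genomic DNA from these cells, so normalisation should largely remove them. With no receptor preference, I would see the input ratio again.

What else contributes? Nonspecifically recovered chromatin amplifies too, carrying the input ratio. It would dilute a preference without reversing it, and would hide it only if background dominated recovery. As a rough example, a true 70:30 split with one-fifth background still reads 66:34. Clear enrichment over the no-antibody controls would settle that. Very few templates could give a chance skew, but not one that consistently favours C.

So if the receptors prefer C, I expect a higher C proportion in the RARα and RXRα immunoprecipitates than in input, with normalised C:G above 1. Input should sit near 1, as should no-antibody samples if they yield enough product. The skew may appear with DMSO too, because these heterodimers bind DNA without ligand, so retinoic acid need not increase it.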